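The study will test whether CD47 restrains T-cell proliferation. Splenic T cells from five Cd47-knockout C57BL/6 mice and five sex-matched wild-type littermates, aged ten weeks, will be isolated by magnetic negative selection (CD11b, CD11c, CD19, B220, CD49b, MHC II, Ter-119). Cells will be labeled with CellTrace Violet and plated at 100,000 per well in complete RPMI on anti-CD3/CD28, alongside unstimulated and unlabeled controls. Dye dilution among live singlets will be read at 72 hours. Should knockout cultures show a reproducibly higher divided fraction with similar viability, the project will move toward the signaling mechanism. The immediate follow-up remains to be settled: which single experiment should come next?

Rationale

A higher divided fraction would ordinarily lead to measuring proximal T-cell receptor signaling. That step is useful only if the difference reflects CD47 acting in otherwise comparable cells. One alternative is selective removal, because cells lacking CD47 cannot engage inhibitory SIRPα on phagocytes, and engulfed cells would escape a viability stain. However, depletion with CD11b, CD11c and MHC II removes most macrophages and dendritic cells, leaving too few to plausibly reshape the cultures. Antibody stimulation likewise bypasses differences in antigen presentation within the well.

The identity of the dividing cells is less secure. Negative selection keeps anything lacking the listed markers, and a live-singlet gate counts it as a T cell. What could slip through and then divide? Immature NK cells can express NK1.1 and CD122 without CD49b, CD11b or B220, and could respond to IL-2 from activated neighbors. They would stay quiet in unstimulated wells, so those controls would not expose them.

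Whether this affects one genotype more is something only experiments on these mice could reveal. Where this has been measured, CD47-deficient spleens tend to carry more of these immature cells, and they divide more in anti-CD3/CD28 cultures. That evidence is thin and the resulting error is unmeasured, but there is a risk that NK growth passes for a T-cell phenotype.

The follow-up should therefore be a repeat in which both genotypes are stained for CD3, CD4, CD8 and NK1.1 after isolation and again at 72 hours. Because stimulation lowers surface CD3, division should be scored in NK1.1-negative CD4 and CD8 cells. Signaling work should wait until the difference holds within those gates.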